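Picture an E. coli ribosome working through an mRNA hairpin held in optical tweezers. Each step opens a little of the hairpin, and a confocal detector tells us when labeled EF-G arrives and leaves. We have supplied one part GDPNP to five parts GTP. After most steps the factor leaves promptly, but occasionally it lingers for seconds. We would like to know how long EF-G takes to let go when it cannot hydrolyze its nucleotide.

The usual move is to fit the long tail and call that the lifetime of GDPNP-bound EF-G. But this assumes the nucleotide stays put. The kinetics suggest that GDPNP can slip out while the factor remains bound. If GTP replaces it, hydrolysis permits departure. If GDPNP replaces it, the wait starts again. Our GTP-rich mixture could therefore give stalls several times shorter than an analog-rich one.

The swap is inferred, so test its prediction. Hold total nucleotide constant and run 1:5, 1:1, and 3:1, along with GTP alone. Time each productive visit from unwinding to departure. Fit two exponentials by maximum likelihood, letting each mixture have its own slow fraction and slow lifetime.

Turn the laser down, too. You want the dye to last about ten times your longest lifetime, or bleaching will flatten the trend.

Now, what changed? If long events only became more common, a fixed lifetime fits. If they also became longer, without dark gaps suggesting a replacement protein, you have support for exchange, and every lifetime you report needs its ratio beside it.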